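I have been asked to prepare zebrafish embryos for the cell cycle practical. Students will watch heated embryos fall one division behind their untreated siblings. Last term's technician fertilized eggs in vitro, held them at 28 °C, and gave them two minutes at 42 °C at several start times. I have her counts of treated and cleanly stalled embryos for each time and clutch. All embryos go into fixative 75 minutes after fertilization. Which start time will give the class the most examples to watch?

My instinct is to take the time with the most stalls, and the flaw in that rule is that stalling says little about later health. An embryo can double its genome, resume tidy cleavage, and still be deformed or dead tomorrow. That depends on the stage heated. If I needed larvae, I would aim for the short gap between pronuclear fusion and first prophase, near 18 minutes, and judge it by later development.

Does any of that reach this class? Our embryos are fixed at 75 minutes, so none has to develop further. The visible stall is the whole product, and the technician counted it directly. I am not using it to predict anything else.

I will therefore divide clean stalls by embryos treated at each time, check that the ranking is reasonably consistent across clutches, and take the highest. Students can compare the embryos with unheated siblings at 35–45 and 50–60 minutes. There is no reason to add a staging series or raise any larvae.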